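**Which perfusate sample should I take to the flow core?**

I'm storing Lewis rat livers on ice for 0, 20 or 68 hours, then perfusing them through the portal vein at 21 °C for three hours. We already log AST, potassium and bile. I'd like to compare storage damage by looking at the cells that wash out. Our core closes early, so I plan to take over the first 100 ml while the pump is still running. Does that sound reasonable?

**Best answer**

Start earlier or book a later slot, because you need the reservoir at the end of the run. Badly injured livers give up most of their intact hepatocytes later in perfusion. In the first 100 ml, your 68-hour group could show a far smaller hepatocyte share than your 20-hour group and pass for nearly healthy.

Divert that portion, then recirculate about 400 ml for the full three hours with identical pressure limits. Mix and collect it before any rinse. Spin at 200 g and stain within an hour. Among whole nucleated cells, score the percentage that are ASGR1-positive, CD45-negative and SE1-negative. Give absolute numbers as well, since damaged livers shed fewer cells overall.

The percentage should climb as AST climbs and bile falls. If you do run an early tube, scarce hepatocytes alongside high AST and potassium should make you suspect severe damage.

Support for this assay is still slim, so make those cross-checks and use it only to rank groups. It cannot tell you whether a particular liver would survive transplantation.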